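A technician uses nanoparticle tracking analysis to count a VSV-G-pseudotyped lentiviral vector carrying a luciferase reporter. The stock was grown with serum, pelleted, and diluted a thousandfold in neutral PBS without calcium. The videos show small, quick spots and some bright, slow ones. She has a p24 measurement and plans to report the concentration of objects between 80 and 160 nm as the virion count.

**1. What could her size window miss?**

It could exclude much of the vector. With little serum protein per virion, these particles can form clusters of roughly 400-500 nm that survive dilution. Tracking counts each cluster as one slow object. Clusters may be a minority of tracks yet contain many virions.

**2. How can she identify the slow objects?**

She should prepare several vector dilutions with 0, 1 and 10% serum, below pH 7.4, alongside matching virus-free blanks. She should then dilute them equally just before recording, using fixed camera settings. Clusters should dwindle as the serum-to-virus ratio increases. Removal by anti-VSV-G antibody and magnetic beads would support a vector origin.

**3. Why is a smaller average diameter insufficient evidence?**

Serum supplies small particles of its own. She should also measure p24 before and after 0.2 µm filtration of spare aliquots. Dispersed vector should largely pass, while clustered vector may lose about half. These expectations rest on one laboratory's preparations, so she needs this check before trusting her count.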